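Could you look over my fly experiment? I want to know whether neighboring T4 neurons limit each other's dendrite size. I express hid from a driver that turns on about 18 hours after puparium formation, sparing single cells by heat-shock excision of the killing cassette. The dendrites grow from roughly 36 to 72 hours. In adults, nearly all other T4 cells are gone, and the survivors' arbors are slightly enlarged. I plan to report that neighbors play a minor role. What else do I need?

You need to know how much of the neighbors remained while those dendrites grew. Hid has to accumulate, the cells have to die, and their remnants have to be cleared, which together can take days. With your onset, provisionally expect half the membrane signal to remain at 72 hours. Your survivors may have had contact cues throughout growth, however empty the adult tissue looks.

1. Add a driver that starts around puparium formation, a day and a half before growth begins. Keep your current driver for comparison.

2. For each driver, give the heat shock after the T4 cells emerge but before expression starts. Set up extra crosses, because the earlier driver may yield fewer isolated survivors.

3. Coexpress membrane GFP with hid, and prepare controls without hid. Counterstain the neuropil and image both groups at 36, 54 and 72 hours and in adults.

4. In the same dendritic region and at the same depth, calculate R = mean GFP / mean counterstain for each brain. Then calculate loss = 1 − mean R(ablated) / mean R(control). Use controls of the same stage, since adult controls would mix ablation with developmental changes in expression.

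5. Choose the driver that leaves the least signal between 36 and 72 hours while preserving neuropil layers and input targeting. Check this carefully, because killing both T4 and T5 from the late larval stage prevents the lobula plate from forming.

6. Compare spared arbors between drivers. Greater overgrowth with earlier removal suggests that lingering neighbors masked the effect. An unchanged feature supports independence only for the period when neighbors were largely gone.

The estimate of half rests on few brains, so let your own time course decide. Your drivers may also differ in strength as well as onset. Finally, GFP includes both living cells and debris, so add soma counts or caspase staining if you need to distinguish them.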